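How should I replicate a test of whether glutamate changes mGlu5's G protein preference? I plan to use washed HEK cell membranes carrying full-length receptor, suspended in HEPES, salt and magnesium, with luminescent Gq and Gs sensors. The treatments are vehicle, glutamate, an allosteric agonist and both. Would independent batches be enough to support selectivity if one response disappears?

**Best answer.** A partner vanishing from a cell-free assay raises the question of what the preparation left behind, since interactions can weaken without their native support. Some HIV antibodies, for example, escape capture by a lone envelope subunit, possibly preferring the whole assembly. For mGlu5, replacing the bilayer with detergent can eliminate Gs activation under two ligands. But your receptor never leaves its membrane, so that explanation cannot apply.

Ordinary replication will do. Run all four treatments with both sensors on at least three independent batches, at saturating ligand concentrations. Compare each with vehicle by Dunnett's test, and compare the combination directly with allosteric agonist alone. A reproducible loss of just one response supports selectivity in these membranes.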